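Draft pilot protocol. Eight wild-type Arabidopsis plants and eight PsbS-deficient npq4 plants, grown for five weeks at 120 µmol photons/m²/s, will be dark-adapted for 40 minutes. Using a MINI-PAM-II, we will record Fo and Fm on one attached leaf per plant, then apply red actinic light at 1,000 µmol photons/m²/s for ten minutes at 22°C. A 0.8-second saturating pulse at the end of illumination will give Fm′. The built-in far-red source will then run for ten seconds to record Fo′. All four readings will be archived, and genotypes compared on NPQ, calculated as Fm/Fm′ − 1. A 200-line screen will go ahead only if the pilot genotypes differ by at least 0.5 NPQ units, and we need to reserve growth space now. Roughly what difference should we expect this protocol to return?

We can start from what PsbS contributes. Ten minutes at about eight times growth irradiance should develop nearly all of the rapid, energy-dependent quenching in wild type, and a typical total NPQ for plants grown this way is 1.8 to 2.4. The npq4 plants lack that component but still accumulate slower quenching from zeaxanthin and photoinhibition, typically reaching 0.5 to 0.9.

To trust that gap, we need the fall from Fm to Fm′ to represent quenching. Chloroplasts moving away from strong light also lower fluorescence, which would add apparent NPQ in both genotypes. But that movement is driven by blue light through phototropins, and our actinic light is red, so we can let it go. Could the starting Fm already be quenched? Forty minutes of darkness is ample for unstressed plants grown at 120 µmol photons/m²/s.

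Next we should ask whether we catch the quenching before it relaxes. Ten seconds of far-red with the actinic light off would allow some relaxation, mainly in wild type. However, we have already recorded Fm′ by then, and Fo′ appears nowhere in Fm/Fm′ − 1. Even a poor Fo′ reading cannot touch our comparison.

That leaves the accuracy of Fm′ itself. A 0.8-second pulse is standard, and although it can fall slightly short of saturation in bright light, the error at normal instrument settings is small beside the expected gap. Background fluorescence from photosystem I compresses NPQ somewhat, but the typical values we started from already include it. Plant variation is also unlikely to hide the effect. If we assume a standard deviation of 0.25 in each genotype, eight plants apiece gives a standard error on the difference of about 0.13.

We should therefore expect wild type near 2.1 and npq4 near 0.7, a difference of about 1.4 NPQ units, with 1.0 to 1.8 a plausible range. The exact value will depend on our plants, but we can be very confident of clearing 0.5, so we should run the pilot as written and reserve the growth space.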